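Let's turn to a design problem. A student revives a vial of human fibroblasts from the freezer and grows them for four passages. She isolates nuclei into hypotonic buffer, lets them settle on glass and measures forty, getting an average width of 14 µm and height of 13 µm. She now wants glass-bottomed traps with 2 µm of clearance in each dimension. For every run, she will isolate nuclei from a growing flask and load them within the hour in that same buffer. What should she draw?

Ask whether the nuclei she measured have the same history as the ones she will load. When would they differ? One case is when isolated nuclei are kept at minus eighty in seventy percent glycerol. Those can remain about a quarter narrower and a third lower even once they are back in their old buffer, and you would have to design from thawed measurements.

Now, what came out of her freezer? It was a vial of living cells, which then grew for four passages. Her nuclei go straight from isolation to the microscope or the device. The buffer matches, and so does the surface. Her measurements describe just what she will be trapping.

So she does the ordinary thing. Fourteen plus two gives a trap sixteen microns wide, and thirteen plus two gives fifteen microns of height. She looks at the spread of her forty measurements to see whether the largest nuclei need a second trap size, and she sends off the drawing. Scaling it down would only make the traps too tight.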